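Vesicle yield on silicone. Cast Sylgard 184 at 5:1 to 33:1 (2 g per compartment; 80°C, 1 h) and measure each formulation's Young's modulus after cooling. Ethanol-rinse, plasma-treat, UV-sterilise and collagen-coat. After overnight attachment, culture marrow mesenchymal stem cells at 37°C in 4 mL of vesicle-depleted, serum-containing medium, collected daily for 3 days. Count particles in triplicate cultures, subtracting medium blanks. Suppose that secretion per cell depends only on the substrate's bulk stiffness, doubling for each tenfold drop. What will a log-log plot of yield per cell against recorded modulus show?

The obvious expectation is a straight, descending line. Doubling secretion for each tenfold drop in stiffness makes yield proportional to modulus raised to the power −log10(2), giving a slope of about −0.30. These formulations should run from roughly a couple of megapascals down to around a hundred kilopascals or somewhat less. A thirtyfold span, for example, would give about 2.8 times as many vesicles per cell on the softest substrate as on the stiffest.

The modulus is recorded on fresh material, however, and the cells sit on silicone that spends about four days under warm medium. Could soaking change it enough to distort the plot? A proportional change shared by all formulations would only shift the line. To alter the slope, the formulations would have to drift by different amounts, and flattening the trend would require their stiffnesses to converge across more than an order of magnitude.

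Cured silicone gives little scope for that. It is hydrophobic, takes up well under one percent water, and does not appreciably hydrolyse in a few days at neutral pH and 37°C. Protein adsorption and plasma treatment affect a thin surface layer, leaving the bulk essentially as it was. A little further curing is possible, but the shallow dependence makes the result forgiving. Even if the softest formulation alone stiffened by 20%, its yield would fall by only about 5%, moving the slope over a thirtyfold span from −0.30 to roughly −0.29. That would probably be lost in the scatter among triplicate particle counts.

The recorded moduli are therefore a good measure of the bulk stiffness during culture, and the first reading holds. The plot will show a straight line with a slope of about −0.30, with yield per cell doubling for each decade of softening.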